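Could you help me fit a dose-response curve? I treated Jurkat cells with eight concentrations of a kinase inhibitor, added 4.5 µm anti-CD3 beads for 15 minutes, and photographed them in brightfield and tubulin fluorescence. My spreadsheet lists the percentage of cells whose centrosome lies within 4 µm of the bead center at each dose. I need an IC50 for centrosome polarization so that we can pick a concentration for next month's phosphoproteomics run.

Hold off on fitting. Jurkat cells can efficiently internalize these beads, leaving them near the centrosome without a synapse, so your IC50 could describe inhibition of uptake. Excluding those cells could select a different population at each dose.

Repeat the titration with cells precoated with mouse anti-CD3 and settled on anti-mouse IgG-coated glass for 15 minutes at 37°C. Fix, stain and collect z-stacks of at least 70 cells per dose. Fit the fraction whose centrosome is centered at the glass. Uptake frequency is uncertain, so keep beads only if membrane-stained stacks show it is rare across doses.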